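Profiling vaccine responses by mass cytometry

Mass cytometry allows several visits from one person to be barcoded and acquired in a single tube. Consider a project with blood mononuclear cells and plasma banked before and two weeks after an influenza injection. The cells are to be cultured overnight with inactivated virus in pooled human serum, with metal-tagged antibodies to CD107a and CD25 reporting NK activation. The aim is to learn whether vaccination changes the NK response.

Design the culture before the panel. Pooled adult serum contains anti-influenza IgG that already supports both markers at baseline, so neither moves much after vaccination, whatever the detector. CD25 also says little about T cell help, since it depends on IgG and type I interferon but not detectably on IL-2.

For cellular effects, make IFN-γ the main channel. Pass part of one serum lot through protein G, confirming roughly 95–98% loss of influenza-specific IgG by ELISA. Culture cells for 18 hours in 10% intact or depleted serum, with and without antigen, adding monensin and brefeldin A at hour 15. Subtract the matched control from each percentage positive, then subtract baseline from the later visit within each medium. Stratify by CD57 and cytomegalovirus serostatus, because seropositive donors gain little IFN-γ.

For antibody effects, compare CD107a on the same baseline cells in each donor's pre- and post-vaccination plasma, separately for each vaccine type. Injection can raise this response, but decreases also occur.

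Laboratories disagree, so establish that direction locally, and verify that IFN-γ survives depletion but falls with anti-IL-2.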